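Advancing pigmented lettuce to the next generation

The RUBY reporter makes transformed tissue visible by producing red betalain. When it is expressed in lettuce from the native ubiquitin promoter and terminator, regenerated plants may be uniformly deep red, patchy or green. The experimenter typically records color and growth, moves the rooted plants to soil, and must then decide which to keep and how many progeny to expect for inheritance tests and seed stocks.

The customary practice of selfing the reddest plants and expecting a thousand seeds each can overestimate yield twentyfold or more. Uniformly deep red plants may grow strongly and produce yellow pollen, yet set only about 0–50 selfed seeds. They accept wild-type pollen but perform poorly as fathers, which points to male sterility.

Sow wild-type plants at intervals so that donors bloom alongside the transformants. Beginning with the first flowers, wipe donor pollen over the red plants' stigmas, tag those heads, and harvest about two weeks later. Leave other heads to self. Even with crossing, expect tens of progeny per line. Raise at least twice the lines required, and retain patchy plants, which usually set seed and can have fully red offspring.

Where RUBY serves only as a marker, choose the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator, whose pink plants are usually fertile.

The evidence is limited, and in some cultivars deep red plants may die after transplanting. Check survival and count filled seed in each new background.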